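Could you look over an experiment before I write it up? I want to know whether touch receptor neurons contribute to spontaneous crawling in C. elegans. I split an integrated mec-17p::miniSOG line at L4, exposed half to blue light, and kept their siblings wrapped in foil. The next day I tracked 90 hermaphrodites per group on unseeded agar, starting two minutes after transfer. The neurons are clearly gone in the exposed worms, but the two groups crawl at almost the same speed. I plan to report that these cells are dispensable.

Reporting that now could dismiss neurons that really do promote crawling. Expressing miniSOG in touch neurons can impair movement even in the dark, so your groups may match because both are defective. Their comparison measures only what illumination adds, and neither more worms nor confirmed cell death fixes that.

1. Repeat the assay with undisturbed hermaphrodites on food. The lethargy of touch-insensitive worms is much weaker on bare agar. Shield plates from vibration, stray light, and temperature changes. Start with 30 minutes of settling and 15 of recording.

2. Track carriers and background-matched noncarriers, each with and without illumination. Add a mec-4 loss-of-function mutant to show that you can detect slowing.

3. Before anything else, calculate dark carrier speed minus dark noncarrier speed. This decides whether your control is healthy. Give each difference a confidence interval that accounts for plate and day. A touch test cannot substitute, because slow worms may still respond to most touches.

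4. Calculate the light effect as illuminated noncarriers minus dark noncarriers. The added ablation effect is illuminated carriers minus dark carriers, minus that light effect.

5. If dark carriers are already slow, your null cannot show dispensability. Their slowness could also come from the insertion or background, so try independent or lower-expression lines. If both carrier groups match noncarriers while the mutant is slow, the null is informative.

6. Confirm by silencing the neurons acutely with ACR1. Supply retinal and compare green light at about 520 nm with red at 630 nm. Include controls without retinal and without expression, and check this strain's baseline too.

Results differ among labs, and the dark defect's cause and usual size are unknown, so step 3 must settle the matter for your line. If dark carriers are normal and light alone does nothing, your sibling comparison is valid.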